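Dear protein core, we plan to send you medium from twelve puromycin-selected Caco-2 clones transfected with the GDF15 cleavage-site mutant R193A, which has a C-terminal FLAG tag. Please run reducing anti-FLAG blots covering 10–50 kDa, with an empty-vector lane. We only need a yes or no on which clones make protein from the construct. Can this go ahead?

Dear colleagues, endogenous GDF15 is the usual worry, but it has no tag and won't register.

More interesting is your use of a disabled site, since disabled things often keep some activity. That causes trouble when a conclusion requires the activity to be zero. R193A resists processing in SW480, but Caco-2 still makes mature-sized protein from it, possibly at a second motif at residues 209–212. Anyone claiming a precursor-only effect would have to validate the mutant in each host.

Your answer doesn't depend on whether it is cut. Precursor at 35–40 kDa and product at 12–15 kDa both carry your tag, and either shows expression. Send the samples, and we will score any construct-specific band as a yes.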